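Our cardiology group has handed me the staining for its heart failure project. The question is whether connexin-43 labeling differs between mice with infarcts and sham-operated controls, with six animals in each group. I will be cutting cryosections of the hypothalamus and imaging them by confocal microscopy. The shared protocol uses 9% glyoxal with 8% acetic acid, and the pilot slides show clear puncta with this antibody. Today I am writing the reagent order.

Do I need to change the fixative? I would if I were sectioning the hearts, because acetic acid can wipe out glyoxal's benefit for junction staining in myocardium, and this strong mixture shrinks the muscle. There I would begin with plain 3% glyoxal in PBS. But my sections are hypothalamus. Acidified glyoxal works well in brain, and the pilot slides agree. I will order the usual reagents, fix both groups by the shared protocol, and image them at matched settings alongside a section with no primary antibody.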